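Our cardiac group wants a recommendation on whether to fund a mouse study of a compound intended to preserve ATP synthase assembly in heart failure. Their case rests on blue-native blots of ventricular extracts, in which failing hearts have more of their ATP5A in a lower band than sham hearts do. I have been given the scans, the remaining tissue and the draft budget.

Before costing any animals, I must establish that there is an assembly defect to treat. The lower band could be F1 knocked off Fo by the Coomassie G-250 used in those gels. Sham hearts do not cancel this bias, because diseased tissue might respond differently to the dye. Nobody has an established correction, and another extraction detergent would leave the suspect in place.

I will remeasure by high-resolution clear-native PAGE. That means extracting at a matched dodecyl maltoside-to-protein ratio, loading with glycerol and Ponceau S, and excluding Coomassie throughout. The cathode buffer will contain 0.05% sodium deoxycholate and 0.02% dodecyl maltoside to charge the complexes. After a cold 3–12% gel with the front retained, I will divide ATP5A signal near 610 kDa by all ATP5A in the lane, treating the result as approximate.

Dye-induced splitting affects only some samples, so I will test one failing-heart extract in both systems. If the excess F1 survives without dye, the proposal has a basis. If it disappears, I will advise holding the funds.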